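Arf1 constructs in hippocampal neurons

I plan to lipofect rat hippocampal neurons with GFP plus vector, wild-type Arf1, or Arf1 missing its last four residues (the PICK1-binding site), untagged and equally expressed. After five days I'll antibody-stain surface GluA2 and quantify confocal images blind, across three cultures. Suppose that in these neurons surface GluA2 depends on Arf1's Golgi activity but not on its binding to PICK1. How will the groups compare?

The comparison turns on whether removing four residues leaves Arf1's Golgi function intact. If the deletion also impaired localization or effector binding, the mutant could differ from wild type for reasons unrelated to PICK1. However, Arf1 attaches to membranes through its myristoylated N-terminal helix, and it engages exchange factors, coats and most other effectors mainly through its switch and interswitch regions. The last four residues lie at the far end of the C-terminal helix, outside those surfaces and the nucleotide-binding motifs. A substantial Golgi defect is therefore unlikely, especially with equal expression and no tag to interfere.

Endogenous Arf1 also remains in every group. Dependence on its Golgi activity does not mean that extra Arf1 will raise surface GluA2, because activation is controlled by exchange factors and the existing supply is probably sufficient. Even a modestly weakened mutant would be covered by the native protein, and it would have to interfere actively to lower delivery. This deletion gives little reason to expect that, since it should not lock the nucleotide cycle.

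Under the stated supposition, wild-type and truncated Arf1 should give the same surface GluA2, and both will most likely be close to vector. If additional Golgi Arf1 activity does have an effect, both constructs should move together relative to vector. The loss of PICK1 binding should produce no mutant-specific change, so the design should correctly show no difference between the two Arf1 groups.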